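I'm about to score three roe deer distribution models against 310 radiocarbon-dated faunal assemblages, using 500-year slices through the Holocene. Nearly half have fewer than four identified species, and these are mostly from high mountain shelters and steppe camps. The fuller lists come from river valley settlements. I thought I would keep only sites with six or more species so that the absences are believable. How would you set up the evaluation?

Your short lists come from mountains and steppe, which the models probably call unsuitable. Cutting them removes correctly predicted absences and some missed presences. Be prepared for lower specificity, TSS and AUC alongside higher sensitivity and precision. The evidence for this is narrow, so step 2 checks it in your data.

1. Fix each threshold on modern data, and assign assemblages to every slice their dates overlap.
2. Compare the proportions of poor and rich sites predicted suitable. A higher proportion at rich absences means specificity will drop. A higher proportion at rich presences means sensitivity will climb.
3. Score all sites, then increase the minimum one species at a time to six, stopping if presences or absences run short. Record counts and prevalence.
4. From true positives (a), false positives (b), false negatives (c) and true negatives (d), calculate sensitivity = a/(a+c), specificity = d/(b+d), TSS = their sum minus one, and F2 = 5a/(5a+b+4c).
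5. Rank models within each cutoff, favouring sensitivity and F2. Watch for overprediction using TSS, AUC and a presence-everywhere baseline.

Your main result is whether that ranking survives the cutoffs.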